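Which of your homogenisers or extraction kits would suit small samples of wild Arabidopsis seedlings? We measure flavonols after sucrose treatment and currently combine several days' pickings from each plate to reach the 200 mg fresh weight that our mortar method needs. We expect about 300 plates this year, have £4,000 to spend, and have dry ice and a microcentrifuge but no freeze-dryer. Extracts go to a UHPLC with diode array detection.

I don't sell equipment, but I'd buy a small bead mill for 2 mL tubes and skip the kits. It should bring you down to about 20 mg, so you can stop combining pickings. That matters because pooling several days mixes seedling ages and sucrose exposure times, both of which affect flavonols.

If you pick over several days because germination is uneven, early and late seedlings may differ in flavonols and sucrose response even at the same stage, and sucrose could change their proportions. Count and extract them separately on a few control and treated plates. If they differ, keep them separate and compare treatments within each group.

Get quotes for a Qiagen TissueLyser LT or a refurbished Retsch MM 400, including tube holders, and reserve about £700 for consumables and standards.

- Harvest at a fixed time after treatment. Rinse, blot and weigh 20 to 30 mg into reinforced tubes with two 3 mm steel beads, then freeze on dry ice.
- Chill the holders on dry ice as the manual allows, and grind at 25 to 30 Hz on the Retsch, or 50 Hz on the LT, for two 30 second bursts.
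- Add 10 µL of cold 80% methanol per mg, with an internal standard, and shake for five minutes.
- Spin at full speed for ten minutes, transfer to vial inserts, inject about 2 µL and read at 360 nm.

You won't need a freeze-dryer. Compare a few split samples with your mortar method first, and re-extract the pellets to check recovery. If peaks are weak, halve the solvent volume.

A cordless micropestle is a good alternative for a few hundred pounds if you only process a handful of plates at once, though grinding is less consistent.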